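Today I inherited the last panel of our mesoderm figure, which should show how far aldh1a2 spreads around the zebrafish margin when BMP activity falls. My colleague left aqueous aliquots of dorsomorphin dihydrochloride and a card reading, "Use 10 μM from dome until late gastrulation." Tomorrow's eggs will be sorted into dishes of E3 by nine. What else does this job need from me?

I should take the chorions off before any drug goes in, including those of the water controls. Simply dosing the sorted eggs could make BMP look unimportant, because the moderate dorsalization expected from this treatment is reportedly much reduced in intact embryos. At three hours I will use 0.5 mg/mL pronase, stop as the first chorions crumple, and rinse three times before dosing at dome in agarose-coated dishes. The evidence is only one lab's qualitative observation, which I can check by dosing some intact siblings alongside.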